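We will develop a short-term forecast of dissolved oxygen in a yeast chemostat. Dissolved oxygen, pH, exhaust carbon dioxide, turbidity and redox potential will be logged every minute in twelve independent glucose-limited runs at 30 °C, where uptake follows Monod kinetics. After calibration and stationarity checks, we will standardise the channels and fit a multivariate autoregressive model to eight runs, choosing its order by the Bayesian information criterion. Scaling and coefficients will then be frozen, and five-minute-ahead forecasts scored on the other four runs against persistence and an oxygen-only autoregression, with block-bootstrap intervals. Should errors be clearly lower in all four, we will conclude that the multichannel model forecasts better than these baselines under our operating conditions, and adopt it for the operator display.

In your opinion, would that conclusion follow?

The claim concerns forecasting performance, so the main question is whether the multichannel model could win through an advantage that would vanish in use. Leakage is the obvious candidate, because neighbouring minutes are strongly correlated. Here, however, whole independent runs are held out, while scaling and coefficients are frozen beforehand. All three forecasters face the same unseen runs, and differences in probe calibration between runs will challenge the model much as they would on the operator display.

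Monod uptake is nonlinear, which might seem to undermine a linear autoregression. Near a chemostat's steady state, though, a linear approximation is reasonable, and any inadequacy would appear in the test errors. Likewise, correlation between redox potential and oxygen could make individual coefficients unstable, but nobody is interpreting those coefficients, and harmful instability would worsen the forecasts being scored.

Sensor behaviour deserves a closer look. The oxygen probe responds with a lag, and exhaust carbon dioxide is delayed by the headspace and tubing. Another channel might therefore help simply by responding sooner or by averaging out probe noise. That would weaken a claim about metabolic causation, but it remains a legitimate way to predict the oxygen reading from values already logged. Nor is the comparison too easy, since persistence is demanding for a steady signal and the oxygen-only model captures gains from smoothing and return to the mean.

Four test runs cannot represent every pump failure or feed change, but the conclusion is confined to the operating conditions studied. The block bootstrap allows for correlated errors within runs, while requiring a clear improvement in all four prevents one favourable culture from carrying the result.

The conclusion would follow with good confidence, because none of these risks is likely to manufacture a consistent advantage on unseen runs. The work should go ahead as planned, and clearly lower errors in all four would justify adopting the model for the display under those conditions.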